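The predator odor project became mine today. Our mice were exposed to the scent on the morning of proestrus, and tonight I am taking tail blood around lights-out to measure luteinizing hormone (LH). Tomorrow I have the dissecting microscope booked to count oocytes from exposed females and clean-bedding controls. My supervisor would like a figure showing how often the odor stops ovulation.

What would entitle me to write down a zero? The ampulla holds oocytes only for a while. If the odor brought ovulation forward, I could find nothing there tomorrow, see no LH rise tonight, and still be looking at a mouse that ovulated. I need to see the rest of the duct.

I will dissect 16 to 17 hours after the expected peak, leaving the ovary and a stub of uterus attached. Controls should show swollen ampullae containing oocytes in cumulus. Whenever an ampulla yields nothing, I will needle the coils open in buffered saline all the way to the uterus, noting counts, locations and any damage. Only two complete, empty searches earn a zero, and that means nothing detected so far.

My figure will separate ampullary oocytes, downstream oocytes and none found, with surge status shown alongside. Downstream cases might be around a tenth of mice lacking a surge, but the evidence is thin and cohorts vary, so I must measure that here. I will call them apparently early without claiming an early surge, which my samples cannot show.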